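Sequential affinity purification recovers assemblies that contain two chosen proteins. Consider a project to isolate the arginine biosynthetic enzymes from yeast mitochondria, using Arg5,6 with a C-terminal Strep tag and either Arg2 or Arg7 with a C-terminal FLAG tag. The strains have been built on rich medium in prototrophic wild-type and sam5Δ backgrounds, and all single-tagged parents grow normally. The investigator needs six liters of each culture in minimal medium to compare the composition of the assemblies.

Some of these cultures may barely grow. C-terminal tags on Arg2 and Arg5,6, each tolerated alone, can together make yeast dependent on arginine. Rich medium supplies the amino acid, so construction gives no warning.

Protein architecture offers false comfort. The Arg5,6 precursor is cut into a kinase and a reductase, and the tag should stay with the reductase, whereas Arg2 binds the kinase. The pair can fail regardless, perhaps because a larger assembly withstands one disturbance but not two. Genotype matters as well. Deleting SAM5 can relieve this requirement while making the tagged Arg7 and Arg5,6 pair auxotrophic. Each pair therefore needs its own test in each background.

1. Collect the untagged strain, the single-tagged strains and the double-tagged strains in both backgrounds.
2. Wash the cells, adjust them to about OD 0.5, and spot tenfold dilutions on rich medium, minimal medium, and minimal medium with 1 mM arginine.
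3. Look for a double-tagged strain that fails on minimal medium while its controls grow. Rescue by arginine places the defect in that pathway. If only a complete amino acid mixture rescues it, omit each amino acid in turn, then verify that the required ones suffice together.
4. Before scaling up, measure doublings in liquid minimal medium as log2(final OD / starting OD). Reserves may support one or two doublings in an auxotroph, so redilute into fresh medium and check that growth continues.
5. Confirm any defect in independent isolates, or show that it segregates with both tags in a cross.
6. Replace a failing pair with separate single-tagged strains, or move or change a tag and start again. Adding arginine yields biomass, but the defect remains, and arginine represses and inhibits the pathway under study.

The evidence comes from plate assays in one prototrophic background, and the mechanism is inferred. Other tags or linkers may behave differently, and many double-tagged complexes work well. Nevertheless, treat otherwise wild-type yeast with C-terminal tags on Arg2 and Arg5,6 as requiring arginine until shown otherwise.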